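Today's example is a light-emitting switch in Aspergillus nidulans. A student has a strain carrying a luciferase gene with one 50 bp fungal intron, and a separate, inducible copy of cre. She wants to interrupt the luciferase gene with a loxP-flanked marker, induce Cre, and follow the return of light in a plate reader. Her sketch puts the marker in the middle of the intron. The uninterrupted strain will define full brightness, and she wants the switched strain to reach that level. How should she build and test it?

Begin with the allele she will have at the end. Whether Cre is added as protein or made inside the cell, it leaves 34 bp of loxP, along with any cloning sequence outside the sites. Her intron would grow by more than half and gain inverted repeats that can fold near its splice signals. Keeping those signals does not ensure normal expression. She could get complete excision, see weak light, and blame the induction.

So first, and above all, she should make the homology arms meet about 7 bp upstream of the verified start codon, deleting nothing. The whole cassette separates the promoter from the coding sequence, but the small remnant can be nearly harmless there.

Second, she flanks a thymidine kinase and antibiotic resistance fusion with loxP sites pointing the same way. She writes out the final allele, trims spare cloning bases, and picks the orientation that introduces no start codon.

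Third, she purifies a correctly targeted transformant and verifies that it is dark. She induces Cre and selects on fluorodeoxyuridine at a dose titrated for her strain, keeping an uninduced control to reveal background.

Fourth, she runs PCR with a primer on each side and one within the cassette, arranged to distinguish all three alleles. An excisant gives the original length plus the remnant. If a cassette band also appears, she should suspect mixed nuclei and purify again.

Fifth, she inoculates equal amounts of several excisants, the dark parent and the uninterrupted strain. Their onset and intensity of light determine her reading time and threshold.

Do not skip that comparison. This advice rests on limited visual evidence, faulty splicing is an untested explanation, and other laboratories have had mixed results. Her promoter might be sensitive to an upstream remnant too.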